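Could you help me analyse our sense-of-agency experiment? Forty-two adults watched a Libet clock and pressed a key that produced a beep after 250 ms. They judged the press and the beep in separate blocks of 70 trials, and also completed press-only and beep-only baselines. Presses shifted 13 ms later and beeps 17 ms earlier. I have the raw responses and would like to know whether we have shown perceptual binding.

Those means cannot settle it. Reporting the wrong event on 6% of trials would shift each about 15 ms inward, and separate blocks do not prevent this.

1. Express reports relative to the press, keeping those near the other event.
2. Fix each person's densities from their baseline means and variances: fA = Normal(bA, vA) and fO = Normal(250 + bO, vO). This is the null.
3. Most importantly, fit false reports: (1 − p)fA + p·fO for presses, reversed for beeps, sharing p.
4. Fit causal inference with free prior c, simulating 100,000 pairs (A, O) from those densities. Set D = O − A, V = vA + vO + 10² and q = cL/[cL + (1 − c)/250], where L is the Normal(0, V) density at D. Integrated estimates are A + D·vA/V and O − D·vO/V. Probability matching substitutes these for the raw signals with probability q, while averaging weights integrated and raw values by q and 1 − q.
5. Maximize individual likelihoods and compare AIC, calling gaps below about 2.5 ties. Check parameter and model recovery by simulating your design.

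Decide now to present results with and without people favoring false reports, alongside p and each model's participant count. A false-report win does not prove binding absent.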